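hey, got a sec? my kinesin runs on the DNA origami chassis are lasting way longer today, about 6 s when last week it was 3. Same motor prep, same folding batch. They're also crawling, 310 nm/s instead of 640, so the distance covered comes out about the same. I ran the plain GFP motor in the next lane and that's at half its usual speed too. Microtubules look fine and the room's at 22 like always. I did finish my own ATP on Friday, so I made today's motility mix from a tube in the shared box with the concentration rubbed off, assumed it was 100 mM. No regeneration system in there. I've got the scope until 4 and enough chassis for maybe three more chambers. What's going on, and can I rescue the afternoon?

It's almost certainly too little ATP from that mystery tube, and yes, you can rescue the afternoon. At low ATP, kinesin waits longer between steps but takes about as many before letting go, giving half the speed, twice the duration and the same distance. The slow GFP motor clears your chassis.

Half speed puts you near the Km, roughly 30 to 100 µM, so the tube may be 10 mM or less. It could also be old and partly hydrolysed, with ADP competing for the motor. Known good ATP fixes both.

Here's what I'd do, saving the chassis until the speed is back:

- Borrow a labelled, reliable ATP aliquot and remake the mix at 1 to 2 mM with at least equimolar magnesium. If you make it from powder, bring the stock to pH 7.
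- Test it on the plain GFP motor. If it returns to its usual speed, you have your answer in ten minutes.
- If your last chassis chamber is still wet and has motors on the microtubules, try flushing in the new mix for a few bonus runs.
- Run one fresh chassis chamber, look for about 640 nm/s, then use the other two. You don't need regeneration at single-molecule motor concentrations.

If there's no other ATP, measure the tube's absorbance at 259 nm. A 1:2000 dilution of a true 100 mM stock reads about 0.77 at a 1 cm path length. If it's simply dilute, add enough to reach 1 mM and retest. A normal reading doesn't clear it, because ADP absorbs identically. In that case, about 2 mM phosphoenolpyruvate plus pyruvate kinase will convert the ADP back.

If good ATP doesn't restore the speed, remake the buffer, checking magnesium and pH, and keep the chassis for another day if the control stays slow. Label the earlier movies as unknown ATP and keep them out of your pooled data.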